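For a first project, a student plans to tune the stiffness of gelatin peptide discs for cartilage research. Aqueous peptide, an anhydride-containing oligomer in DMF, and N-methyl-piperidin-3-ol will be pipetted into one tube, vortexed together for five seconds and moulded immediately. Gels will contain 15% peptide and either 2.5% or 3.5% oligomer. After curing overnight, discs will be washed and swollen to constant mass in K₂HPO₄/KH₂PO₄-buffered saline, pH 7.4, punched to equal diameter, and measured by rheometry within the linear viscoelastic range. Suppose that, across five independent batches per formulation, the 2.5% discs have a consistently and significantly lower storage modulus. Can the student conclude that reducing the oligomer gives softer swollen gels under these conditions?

The claim concerns the storage modulus of swollen discs made by one procedure at two oligomer contents. Anhydride groups react with peptide amines to form crosslinks, so at a fixed 15% peptide, less oligomer would ordinarily give a sparser, softer network. The observed direction is chemically reasonable, and the task is to see whether something else could have produced it.

Consider mixing first. Anhydrides react quickly, and five seconds of vortexing could leave some unevenness. Random mixing faults would scatter the results, however, whereas the difference holds across five independent batches per formulation. A systematic fault would more probably affect the faster-setting 3.5% mixture, and the resulting defects would tend to weaken those discs and narrow the gap.

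Next, lowering the oligomer raises the ratio of base to anhydride and reduces the acid generated during curing. This may shift the balance between crosslinking and hydrolysis, but it is a consequence of reducing the oligomer in this recipe. It would matter to a claim about crosslinking efficiency, which is not being made. Residual DMF, base and soluble peptide are largely removed by washing, and both sets finish in the same buffered saline, so they are compared at the same pH and ionic strength.

The formulations may also swell differently, leaving different polymer concentrations at measurement. That too belongs to the result, since the stated property is the stiffness of the swollen gel. Reaching constant mass excludes unequal progress towards equilibrium, and punching afterwards equalises diameter. Thickness enters the modulus calculation through the rheometer gap, while testing within the linear range excludes strain-induced softening.

None of these leaves an appreciable risk of a misleading comparison. The student can proceed as planned and conclude that reducing the oligomer from 3.5% to 2.5% gives softer swollen gels under these conditions.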